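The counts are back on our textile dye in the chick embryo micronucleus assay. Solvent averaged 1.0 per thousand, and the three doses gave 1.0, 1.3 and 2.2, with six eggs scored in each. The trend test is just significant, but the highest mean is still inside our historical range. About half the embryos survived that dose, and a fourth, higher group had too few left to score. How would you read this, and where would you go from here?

I'd call this equivocal and repeat it with doses packed around the highest scorable one. The trend prevents a clean negative, but it rests largely on one group that is within your historical range and lost half its embryos. My bet is on scatter or an effect secondary to toxicity, though a weak genotoxin could look the same.

Start with the slides you have:

- Check the individual eggs. At 1,000 cells each, you are comparing about 13 micronucleated cells with six, so one egg could explain much of the difference.
- Recode and score another 2,000 to 3,000 cells per egg in all groups, reporting this as additional scoring. That is the quickest test for counting noise.
- Look for a fall in polychromatic cells or more degenerating nuclei, which would suggest toxicity, though a normal polychromatic fraction doesn't exclude it. If dye deposits could be mimicking micronuclei, check a spare smear with a DNA-specific stain.

For the repeat, use a fresh egg batch at about 0.5, 0.7, 0.85, 1 and 1.2 times that dose, with both controls. Dose 15 to 18 eggs in the upper groups, and fix the cell count and decision criteria beforehand. Treat any group below 40% survival as supporting information only.

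I'd read the outcome like this:

- A reproducible, dose-related rise beyond your historical control limit is positive, especially where survival is good.
- Flat counts up to the toxicity limit support a negative overall. If that limit is below 1 mg per egg on day 8, first find the range again and retest with a single day 9 dose and day 11 sampling, since older embryos may tolerate enough to show an effect.
- Another small rise only where embryos are dying remains equivocal. I'd then move to an in vitro mammalian micronucleus test, since a third egg run on the same schedule is unlikely to settle it.

Make sure your historical comparison uses control limits for group means, because the range of individual eggs is much wider and could hide a real effect. Also check the dye's purity and, if it is an azo dye, get an Ames test with the Prival modification to cover cleavage to aromatic amines.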